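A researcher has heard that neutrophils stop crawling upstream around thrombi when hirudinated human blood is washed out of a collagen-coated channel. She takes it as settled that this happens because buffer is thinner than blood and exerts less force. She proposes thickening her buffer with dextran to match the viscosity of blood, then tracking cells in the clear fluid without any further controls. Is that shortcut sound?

Start with what produces a track. A neutrophil crawls near a thrombus while surrounded by plasma, passing blood cells and moving fluid. With all of these present at low shear, healthy cells favor the upstream direction. After a washout at 200 s⁻¹ or a halt in flow, they slow and lose that preference.

Next, consider what dextran restores. Wall shear stress equals viscosity multiplied by wall shear rate, so matching both restores the stress. Plasma and blood cells are still missing.

Her shortcut therefore requires force to be the only loss that matters. It might be, but the cells probably follow attractant plumes carried downstream from thrombi, and these may fade without fresh blood. Plasma factors may also be needed, and the slowing remains unexplained. An ordinary wash changes several things together, so its effect cannot single out force.

It follows that the reference must be the complete working setup, and that the new fluid must be tested against it.

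1. Coat two channels per donor with fibrillar type I collagen at 0.2 mg/mL for 90 minutes at 37 °C.
2. Collect blood from a few healthy donors into hirudin at 525 ATU/mL, and add the dyes directly.
3. Perfuse both channels at 100 s⁻¹ and confirm an upstream bias, since a bias must be present before its preservation can be tested.
4. At ten minutes, switch one channel to dextran buffer and the other to more whole blood, keeping the shear rate unchanged. Both now share the same age and handling.
5. Compare speed and angle to the flow at matched times across the intended recording window.

The interpretation follows from what the channels share. If only the dextran channel declines, the replacement fluid is inadequate. If both decline, suspect elapsed time or the switch. If neither declines, the fluid is acceptable for that window.

She should track in whole blood at 100 s⁻¹ and move to dextran only once it has preserved both speed and direction.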